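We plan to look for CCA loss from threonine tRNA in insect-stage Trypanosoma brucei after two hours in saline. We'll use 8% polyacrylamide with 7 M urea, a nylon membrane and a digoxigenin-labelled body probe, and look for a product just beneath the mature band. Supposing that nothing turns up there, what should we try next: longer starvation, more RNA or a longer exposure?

Before any of those, reconsider where you are looking. You have predicted a product's position from a very small change in length, in a molecule that folds strongly. A denaturing gel doesn't always erase structure, and a change of shape might outweigh the loss of a few residues. A search on just one side of the parent band can then miss an abundant product.

That is what would happen here. The space beneath the mature band would be empty, and you might conclude that the tails stay on, while dismissing the real product as a precursor.

Under your conditions, tailless threonine tRNA runs slightly above the intact molecule, although it is three nucleotides shorter. The folding explanation is unproven, but the position is documented. Run fed, starved and refed RNA in adjacent lanes, and look for an upper band that appears with starvation and goes rapidly on refeeding. Then establish its identity from its 3′ end. After deacylation, ligation with a splint requiring the full CCA should shift the lower band and leave the upper one behind. Accept the assignment if tailless sequencing reads also rise in the starved sample.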